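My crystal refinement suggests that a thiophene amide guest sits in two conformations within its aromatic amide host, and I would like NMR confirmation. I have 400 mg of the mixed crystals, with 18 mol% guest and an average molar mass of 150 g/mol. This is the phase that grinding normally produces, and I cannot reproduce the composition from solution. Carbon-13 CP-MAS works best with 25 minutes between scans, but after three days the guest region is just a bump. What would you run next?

That delay implies a proton T1 above 1000 s, so further averaging will achieve little. Solvent-free milling with paramagnetic copper can reduce it to roughly a second while preserving the polymorph.

Put 200 mg in a ball mill with 2.9 mg of anhydrous CuCl2, which is 1.6 mol%, and give it 30 minutes at 30 Hz. Treat these as trial settings. Confirm that the powder pattern matches the untreated batch, measure the new T1, and run overnight at 1.3 times T1. Compare the fitted populations with your refinement, because powder diffraction cannot prove that they survived.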